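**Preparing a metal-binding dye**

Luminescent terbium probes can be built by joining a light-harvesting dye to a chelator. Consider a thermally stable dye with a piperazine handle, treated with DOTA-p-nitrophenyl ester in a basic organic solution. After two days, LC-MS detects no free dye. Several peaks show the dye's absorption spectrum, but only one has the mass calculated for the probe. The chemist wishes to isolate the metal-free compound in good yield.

Several dye-containing peaks need not mean several dead ends. In this coupling, part of the conjugate may bear up to three surplus p-nitrophenyl groups, thought to be esters of the chelator's remaining carboxylic acids. Collecting only the peak of calculated mass forfeits all of that material. A short period of heating before chromatography turns it into the desired compound.

**Identify.** Calculate M = dye amine + 386.18 + 121.02n. The probe has n = 0, and values of 1, 2 and 3 give the adducts, which are expected at longer C18 retention times. In the doubly charged series, neighbours differ by m/z 60.5. Where the adducts are absent, proceed directly to isolation.

**Heat.** Hold the stirred reaction at 70 °C for 3 hours. Evaporation and acidification must wait, because the base is expected to assist cleavage. A dye that is thermally stable may still be sensitive to warm base, so trial a small portion when in doubt.

**Confirm.** Repeat the LC-MS on a cooled sample. The probe peak should have increased at the expense of the heavier species. Yellow colour or a rising p-nitrophenol peak is not a reliable sign, since spare reagent breaks down to the same phenol. Should adducts survive, prolong the heating and analyse hourly, halting at the first evidence of damage.

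**Isolate.** Let the mixture cool, remove the solvent and separate by C18 HPLC using water/acetonitrile with 0.1% TFA. Follow p-nitrophenol at 317 nm, confirming by mass where the dye also absorbs. Combine and freeze-dry fractions that are 95% pure or better and lack both adducts and metal complexes.

These conditions have not been optimised, and recovery for a new dye should be gauged by comparing its chromatograms before and after treatment. The procedure is unsuitable for antibodies and other delicate ligands. It should be unnecessary with tris-tert-butyl-protected DOTA, which is not expected to form these adducts.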